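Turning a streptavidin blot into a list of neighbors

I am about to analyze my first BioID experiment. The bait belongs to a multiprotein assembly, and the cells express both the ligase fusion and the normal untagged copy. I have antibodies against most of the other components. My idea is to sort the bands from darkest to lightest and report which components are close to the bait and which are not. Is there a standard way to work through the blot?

A list sorted that way could exclude a true neighbor, and it could make a good construct look dead. Darkness reflects roughly three things multiplied together: how much protein is near the ligase, how close it is, and how easily it becomes biotinylated. The third can dominate. Even the bait can be pale while the proteins around it are heavily labeled.

1. Find out whether each component, including the bait, has ever been labeled well by a nearby ligase. If the bait is a known poor acceptor, anticipate a weak fusion, an even weaker or absent untagged copy, and darker neighbors. Otherwise, provisionally expect the fusion to lead.

2. Include cells expressing the ligase alone. Their lane reveals nonspecific labeling and naturally biotinylated proteins such as carboxylases.

3. Blot one broad lane and cut it into strips. Give one strip streptavidin and the others your antibodies, then line them up again. An antibody band with no streptavidin match means that the protein is present without detectable labeling.

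4. Assess a pale fusion by where it localizes and whether it labels anything else above background. If it labels nothing, investigate expression, enzyme activity and biotin supply.

5. Put the ligase on any expected component that is faint or missing. This is the most informative step, because that component no longer has to accept biotin for you to detect the relationship. The swap also helps when a partner runs at the same size as the fusion.

6. Interpret the two experiments as a pair. Strong, specific labeling either way supports proximity. A new bait that marks the old one well, but barely marks itself or its untagged copy, is probably a poor substrate. If it marks itself well, also consider tag placement or abundance. Two blanks settle nothing.

Report components as supported neighbors or as unresolved. Intensity does not measure distance or affinity, and labeling does not prove contact.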